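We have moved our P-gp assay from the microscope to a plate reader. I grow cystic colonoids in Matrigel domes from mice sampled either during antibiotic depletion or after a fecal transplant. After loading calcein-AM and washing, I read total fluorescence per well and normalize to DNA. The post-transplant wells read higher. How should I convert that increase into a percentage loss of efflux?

Any percentage could have the wrong sign. Recolonization may boost both P-gp and the carboxylesterases that make calcein fluorescent, and your reader also counts whatever remains in the closed lumens. Normalizing to DNA fixes neither problem.

Seed each mouse's cells on inserts, verify tight barriers and apical P-gp, and measure rhodamine 123 transport each way, with and without tariquidar. This dye needs no activation. Divide basolateral-to-apical permeability by apical-to-basolateral permeability, then compare how far inhibition lowers that ratio in each group. Test the still unproven esterase explanation by measuring hydrolysis in lysates.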